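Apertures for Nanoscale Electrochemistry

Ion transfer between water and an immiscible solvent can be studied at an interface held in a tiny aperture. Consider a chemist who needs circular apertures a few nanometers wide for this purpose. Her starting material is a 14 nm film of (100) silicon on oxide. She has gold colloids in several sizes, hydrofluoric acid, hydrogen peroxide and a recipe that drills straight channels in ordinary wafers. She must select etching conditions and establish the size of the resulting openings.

Peroxide concentration is the first decision, because it governs shape. Wafer recipes rely on [HF]/([HF] + [H2O2]) exceeding 0.7. In an ultrathin film, a bath can satisfy this condition and still, at around 0.15 M peroxide, drive large particles laterally to produce long slits less than 10 nm wide. The likely cause is surplus oxidant sustaining the reaction after oxide halts downward progress.

A suitable starting bath contains 20 mM peroxide and 19 M HF, freshly prepared from 160 volumes of water, 320 of 49% HF and one of 30% peroxide. With backside oxide protected, a 10–20 µL drop is applied for about 60 seconds. Even minor skin exposure can be lethal, so full HF precautions apply.

Particle size comes second. Gold wider than 1.1 times the film thickness detaches in this bath, leaving 4–5 nm pores. The 200 nm size is conveniently visible by dark-field microscopy.

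These conditions rest on limited evidence and need local verification. Wide SEM views reveal slits, which call for halving the peroxide at constant HF. Circular oxide undercuts indicate round openings, and TEM supplies their diameters.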